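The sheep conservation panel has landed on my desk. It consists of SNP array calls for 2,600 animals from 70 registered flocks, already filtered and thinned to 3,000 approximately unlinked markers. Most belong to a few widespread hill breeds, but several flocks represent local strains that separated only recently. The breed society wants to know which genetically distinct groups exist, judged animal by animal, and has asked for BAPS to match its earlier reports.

What stands out is that each local strain amounts to a few dozen barely differentiated sheep among thousands. BAPS can overlook groups like that whichever marker is used. Its upper limit on K also restricts how finely the animals are split at initialization, and later moves may never extract a strain that began inside a large breed. Getting the same count repeatedly, well under the limit, would not reassure me.

Flocks can serve as sampling sites, which gives me this plan.

1. I will cluster whole flocks, beginning with ten runs at K = 30. With only 70 units, the search space is far smaller.
2. I will save the best log marginal likelihood as my reference. A flock partition is a valid partition of sheep, so scores are comparable provided animals, SNPs and likelihood model stay fixed. With a uniform prior, the posterior odds of A over B are exp(logML_A − logML_B).
3. I will cluster individual sheep in replicate. Anything below the reference is demonstrably not the best partition.
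4. I will lift the limit through 100, 300, 500 and 800, scripting runs across machines, until the score at least equals the reference and further increases bring no gain. This is where the computing time should go. Those limits are not established for array data, so I will go higher if the scores call for it.
5. If our build supports it, I will also seed an individual search with the best flock partition, which may succeed with a modest limit.
6. I will retain the top scorer, compare membership across routes, and report all limits and the scores at both levels. Any admixture estimates come afterwards.

If trading has mixed the flocks heavily, the reference will be easy to beat, and I must rely on lifting the limit. Passing it never proves a global optimum. I will also check small clusters against pedigrees, since one ram's offspring could resemble a strain.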